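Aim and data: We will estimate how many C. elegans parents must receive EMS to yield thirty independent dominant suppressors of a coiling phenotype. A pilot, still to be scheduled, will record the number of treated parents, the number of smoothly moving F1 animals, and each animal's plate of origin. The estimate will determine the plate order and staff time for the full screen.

The natural first attempt is to treat young adults and scale up from F1 hits. That would undersize the screen, because EMS lesions can become fixed several divisions later, yielding apparently mosaic F1s that transmit nothing.

Both pilot and screen will therefore treat synchronized L2s, allowing fixation in the parental germline. We expect only small sibling clusters. We will single candidates, require suppressed F2 progeny, and count at most one line per parental plate. Yield equals independent heritable lines divided by treated parents, and the required number of parents is approximately 30 divided by that yield.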